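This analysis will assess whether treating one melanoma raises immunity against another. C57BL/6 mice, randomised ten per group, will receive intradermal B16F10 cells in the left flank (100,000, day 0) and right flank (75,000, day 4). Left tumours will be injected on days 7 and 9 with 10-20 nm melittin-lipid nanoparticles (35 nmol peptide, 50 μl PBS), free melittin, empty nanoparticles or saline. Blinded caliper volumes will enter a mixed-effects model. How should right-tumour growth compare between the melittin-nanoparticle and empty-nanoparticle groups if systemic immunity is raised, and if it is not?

The right tumour is never injected, so it reports on effects that extend beyond the treated site. Melittin damages cells in the left tumour and releases antigen, while particles of 10-20 nm drain readily to local lymph nodes, where T cells can be primed. Those cells need roughly a week to expand and circulate. Empty nanoparticles control for the lipid carrier and the injection injury.

One alternative to weigh is that particles reach the right tumour and kill it directly. That would require a lytic concentration there. The two flanks drain to separate nodes, so delivery would have to be through blood, after retention in the injected tumour and its nodes, dilution and hepatic clearance. On days 7 and 9 the right tumour is only three to five days old, tiny and barely vascularised. As a rough estimate, if a fifth of a dose circulated and tumour uptake were a few percent of that per gram, exposure would be a few tenths of a micromolar. Killing generally takes micromolar free melittin, and more when it is lipid-bound, compared with the 700 micromolar injected locally. Two such doses are very unlikely to cause sustained suppression on the opposite flank directly.

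The deciding comparison is therefore the treatment-by-time term for log right-tumour volume, melittin nanoparticles against empty nanoparticles, with mouse as a random effect and the estimate reported with its confidence interval.

If effective systemic immunity is raised, right tumours should start out alike and then grow more slowly in the melittin-nanoparticle group, with the curves separating from roughly day 13 to 16 and some tumours possibly failing to progress. If it is not raised, right tumours should grow at about the same rate in both groups, even if the injected left tumours shrink.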